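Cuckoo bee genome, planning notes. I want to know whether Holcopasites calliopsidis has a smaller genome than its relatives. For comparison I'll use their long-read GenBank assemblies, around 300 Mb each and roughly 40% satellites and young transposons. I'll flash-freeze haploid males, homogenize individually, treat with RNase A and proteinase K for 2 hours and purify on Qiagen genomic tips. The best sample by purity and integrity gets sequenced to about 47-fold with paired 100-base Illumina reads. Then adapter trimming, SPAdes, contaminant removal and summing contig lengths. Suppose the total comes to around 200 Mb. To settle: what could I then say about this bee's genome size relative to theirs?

A contig total measures the sequence that survives preparation and can be assembled separately, so losses at both stages need considering. Freezing preserves DNA, homogenization shears it harmlessly for 100-base reads, RNase A and proteinase K remove RNA and protein, and genomic tips bind DNA with little sequence preference. None should selectively remove a third of the genome. Library amplification and contaminant filtering could discard some compositionally unusual sequence, but at 47-fold coverage such gaps should be modest. Haploid males also avoid inflation from separately assembled alleles.

The much larger loss comes during assembly. Reads of 100 bases cannot distinguish near-identical copies of satellites and young transposons, so SPAdes will collapse them into a few short contigs. The relatives' long-read assemblies retain far more of these copies. At 40% repeats, a 300 Mb relative contains about 180 Mb of other sequence, and could itself yield roughly 180–220 Mb through this pipeline. That accounts for the entire apparent difference, and deeper sequencing would not fix it.

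A 200 Mb total would therefore not show that Holcopasites has a smaller genome. It is an approximate lower bound, fully compatible with 300 Mb or more. Size should instead be estimated from the cleaned reads, using k-mer counts that retain high-copy sequences or total bases divided by single-copy depth, ideally from a PCR-free library and with the relatives analysed comparably. Flow cytometry against a known standard would provide an independent measurement, so some frozen heads should be kept back.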